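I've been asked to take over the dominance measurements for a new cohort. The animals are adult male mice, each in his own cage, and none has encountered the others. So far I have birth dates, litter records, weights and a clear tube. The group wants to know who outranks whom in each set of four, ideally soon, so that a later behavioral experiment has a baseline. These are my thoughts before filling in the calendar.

I should stage home-cage encounters between all pairs before collecting any tube ranks. Going straight to daily contests is tempting, but my expectation that they settle within days comes from cagemates. These males have no shared history, and their ranks would probably still be crossing a week later.

I'll use the records to group nonlittermates within two weeks of age and roughly two grams, and confirm five to seven days of single housing. Each male will then be both resident and intruder against every opponent. That means twelve sessions of 30 to 60 minutes under dim red light, spread across about six days.

My instinct is to watch the attacker, but the useful signal is who defends more. I'll time fleeing, avoidance, curling and upright fending, then calculate own time/(own time + opponent's time). High scorers should finish low.

At least seven tube days follow, each with two oppositely ordered round robins. Since other labs' experience is mixed, I'll check reversals against coin flips myself and hand over only ranks unchanged across four round robins.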